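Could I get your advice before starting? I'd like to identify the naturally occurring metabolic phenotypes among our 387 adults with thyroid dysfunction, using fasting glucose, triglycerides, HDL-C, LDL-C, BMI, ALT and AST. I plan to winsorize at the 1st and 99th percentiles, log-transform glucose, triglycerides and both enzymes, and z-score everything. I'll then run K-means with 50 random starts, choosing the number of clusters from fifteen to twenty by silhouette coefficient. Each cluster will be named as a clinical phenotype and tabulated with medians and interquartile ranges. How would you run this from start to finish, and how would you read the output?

Your preprocessing is sensible, so I would look hardest at the range of cluster numbers. Dividing 387 people into fifteen to twenty groups leaves about 19 to 26 per group on average, with some much smaller. Your seven variables also overlap, with ALT following AST and triglycerides opposing HDL-C, so they probably describe only a few broad, continuous gradients. For fifteen real phenotypes to emerge, these small groups would have to be remarkably well separated, which is unlikely for routine metabolic measurements. The silhouette will still pick a winner, but it cannot tell you that two or three clusters fit better if you never offer them. Fifty starts improve the optimization without fixing that.

K-means also partitions data whether or not natural groups exist. At a small cluster number it can still give a useful summary, and comparison with another method will show how much depends on the algorithm. Switching methods while keeping fifteen to twenty groups would leave the main problem intact.

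As planned, I would expect low, similar silhouettes and small fragments whose membership changes on resampling, and I wouldn't name those as phenotypes. Keep the preprocessing and 50 starts, but search from two to about eight clusters, adding a gap statistic that includes one cluster. Bootstrap the preferred solution, looking for Jaccard stability above roughly 0.75 for each cluster, and compare it with Ward clustering or a Gaussian mixture. Then tabulate sizes, medians and interquartile ranges in the original units, and examine variables left out of the clustering, such as thyroid status, sex and medication. Most likely you will find two to four overlapping profiles. Give descriptive names only to stable ones, and if the silhouette is below about 0.25, present them as convenient divisions of a continuum.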